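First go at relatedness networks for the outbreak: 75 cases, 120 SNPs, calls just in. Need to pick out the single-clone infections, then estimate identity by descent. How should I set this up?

I'd pick single-clone infections by their heterozygous calls, then run hmmIBD and draw the network in igraph. I'm assuming this is falciparum.

- Drop SNPs, then samples, with more than about 20% missing calls.
- Plot each sample's heterozygous fraction. Start with a cutoff of 5%, tightening it if there's a clear gap lower down. THE REAL McCOIL can check borderline cases. Keep its maxCOI and starting value, M0, within locally plausible clone numbers, since at low transmission a generous cap can occasionally make a fully homozygous sample look heavily mixed.
- Give hmmIBD a tab-delimited file of chromosome number, position and one column per sample, sorted by position. Code alleles as 0 or 1, and missing or leftover heterozygous calls as -1.
- Supply allele frequencies from background infections in the region, since an expanded outbreak clone distorts them. Failing that, keep one representative per near-identical genotype when calculating frequencies.
- Use fract_sites_IBD for edges, starting at 0.5 for close relatives and 0.9 for near-clones. Check that clusters survive shifting those cutoffs, then colour by date and location.

With 120 SNPs, clones should stand out, but siblings will be uncertain and distant relatives unreliable. The paneljudge package gives confidence intervals. If many infections are mixed, use Dcifer, which lets you keep them.

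Check the number of shared calls behind each edge, as patchy samples can create false links. Remember too that an edge shows shared ancestry and can't tell you who infected whom.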